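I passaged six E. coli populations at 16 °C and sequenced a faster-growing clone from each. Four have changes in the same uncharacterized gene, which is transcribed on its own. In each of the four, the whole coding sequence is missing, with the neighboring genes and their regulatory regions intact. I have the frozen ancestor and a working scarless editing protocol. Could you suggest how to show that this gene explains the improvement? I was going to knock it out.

Delete the gene in the unevolved ancestor, as you intended. Use the endpoints found in one of your evolved clones, confirm the junction by sequencing, and keep two independently made isolates.

Then grow the ancestor, the new deletions and the evolved clones side by side at 16 °C in the medium you used for passaging. Run the same comparison at 37 °C to see whether any advantage is specific to cold. If the deletion matches an evolved clone at 16 °C, it is sufficient to explain that clone's improvement. If it falls short, examine the clone's other mutations.

A knockout can be a misleading substitute when selection has produced start losses, early stops or frameshifts. Those changes leave most of the coding DNA in place and might permit residual or altered function, so removing the gene can give a different or even opposite phenotype. Your clones have already lost the entire coding sequence. The knockout reproduces the change that was selected, and you need no additional panel of alleles.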